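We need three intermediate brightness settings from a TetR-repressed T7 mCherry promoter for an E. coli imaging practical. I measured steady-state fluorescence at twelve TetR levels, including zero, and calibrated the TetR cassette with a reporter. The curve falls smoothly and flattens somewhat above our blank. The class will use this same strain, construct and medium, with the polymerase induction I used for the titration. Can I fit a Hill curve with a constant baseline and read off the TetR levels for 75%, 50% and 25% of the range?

Yes, that fit is appropriate. A constant baseline causes trouble when it is carried to another T7 core or polymerase level, because the leak under full repression scales with polymerase level divided by the core's activation constant. Your class will use the construct and polymerase induction you measured. That ratio stays fixed, so the baseline is a single number that you can estimate directly.

1. Subtract the same kind of blank from every reading, and express the TetR settings as relative repressor levels R using your calibration. Fit against those levels, since inducer concentration need not be proportional to repressor.

2. Look at the calibration over the flat end of the curve. TetR should still be increasing there. If the cassette has saturated, the plateau may only mark the limit of your induction.

3. Fit G = F + (U − F)/[1 + (R/K)^n], where U is unrepressed fluorescence, F is the baseline, K is the repressor level at the midpoint and n is the steepness. Leave all four free, including F, since your curve ends above the blank.

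4. Fit on log fluorescence so that the bright samples do not dominate, and inspect the residuals for any systematic bend. Make sure several measured points lie within the transition.

5. For a fraction f of the range between F and U, calculate R = K[(1 − f)/f]^(1/n). Your 75% setting is K divided by 3^(1/n), your 50% setting is K, and your 25% setting is K multiplied by 3^(1/n).

6. Convert those three levels back to inducer concentrations with the calibration. Grow replicate cultures at each, using the same timing as before, and confirm the brightness ahead of the practical.

All three settings are interpolations within a curve you have already measured, so you need no further polymerase titration or extra model terms.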